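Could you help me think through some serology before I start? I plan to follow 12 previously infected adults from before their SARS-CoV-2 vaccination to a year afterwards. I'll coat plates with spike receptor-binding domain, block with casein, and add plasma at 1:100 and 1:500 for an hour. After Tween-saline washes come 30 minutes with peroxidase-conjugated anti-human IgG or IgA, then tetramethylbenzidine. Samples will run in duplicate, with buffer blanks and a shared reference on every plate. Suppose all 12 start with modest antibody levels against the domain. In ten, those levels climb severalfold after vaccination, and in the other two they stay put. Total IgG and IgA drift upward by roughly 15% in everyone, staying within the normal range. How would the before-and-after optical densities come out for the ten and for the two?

Optical density here reflects antibody retained on the receptor-binding domain, plus background. One concern is that rising total immunoglobulin could mimic a specific response. Plasma IgG of roughly 10 mg/mL becomes 100 µg/mL at 1:100 and 20 µg/mL at 1:500, with IgA about fivefold lower. Very little sticks after casein blocking and Tween washes. If nonspecific binding contributes roughly 0.05 to 0.1 OD, a 15% increase adds only about 0.01 to 0.02. Buffer blanks would not remove this, but it is comparable to duplicate scatter. Even scaling an entire reading of 0.3 by 15% gives only 0.35, whereas a fourfold specific rise would take it to around 1.

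Saturation is the other consideration. A modest specific IgG level of roughly 1 to 3 µg/mL gives 10 to 30 ng/mL at 1:100 and 2 to 6 ng/mL at 1:500. After a fivefold rise, a 100 µL well holds at most about 0.1 pmol of specific antibody, against roughly 1 pmol or more of coated antigen. Antigen is therefore unlikely to run out. Colour development could reach its ceiling sooner, compressing the strongest 1:100 readings, but the fivefold greater dilution roughly offsets a severalfold rise. Compression would understate the increase without erasing it.

The ten should therefore show clearly higher optical densities after vaccination, with the 1:500 wells best preserving the size of the rise, while the two should remain essentially at baseline. As a rough illustration, a responder might move from 0.3 to 1.0 and a nonresponder from 0.30 to 0.31. IgA will rise to the extent that specific IgA does, usually less than IgG, and responses may wane by one year. Fold changes should be read against dilutions of the shared reference, with any off-scale sample diluted further. The 15% drift will not blur the two groups.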